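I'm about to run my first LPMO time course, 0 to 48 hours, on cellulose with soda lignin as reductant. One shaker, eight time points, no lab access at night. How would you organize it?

I'd start everything at 9 am early in the week and sample at 0, 1, 2, 4, 8, 24, 32 and 48 hours. Everything then falls between 9 and 5, with close spacing early on. If the overnight gap proves interesting, a later set mixed fresh at 5 pm gives you 16 hours at 9 am.

Use a separate tube for each point, because two settling solids are hard to subsample. Triplicates take 24 tubes. Add no-enzyme and no-lignin controls at 0 and 48 hours and a 1 mM ascorbate positive control at 4 hours, dropping to duplicates if space is tight.

Reasonable starting conditions are 1 µM LPMO, 10 g/L Avicel or 2 g/L PASC, and 2 to 5 g/L lignin in 50 mM buffer at pH 6. Use 500 µL in 2 mL tubes at 1,000 rpm and 30 to 40 °C, as your enzyme allows. Label tubes and weigh lignin the day before, but keep it dry, since a day's warm soak with cellulose before adding enzyme can lower yield. That may not hold for your lignin, so check any presoak against fresh assembly. In the morning, dispense cellulose from a stirred stock, prewarm for 30 minutes, and start with freshly suspended, stirred lignin and enzyme at 30-second intervals.

Stop in the same order by spinning briefly and filtering, doing the zero tubes immediately. Freeze the filtrates and analyze them together. Run a lignin-only blank beforehand, since its peaks can overlap your products.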